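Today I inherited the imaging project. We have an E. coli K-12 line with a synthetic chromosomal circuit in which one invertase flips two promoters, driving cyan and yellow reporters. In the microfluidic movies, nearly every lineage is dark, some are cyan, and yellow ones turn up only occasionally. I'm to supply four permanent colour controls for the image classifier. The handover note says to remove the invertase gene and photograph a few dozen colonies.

Cells that lose their invertase keep the orientations they had, so my knockouts will mostly be dark. I really need only one. I'll give it the invertase on a curable replicating plasmid, which may even out the orientations and make double positives common. That rests on one Bacteroides example, so I'll check by PCR that both promoters are well mixed, and tune expression if they aren't. Then I'll drop selection, find antibiotic-sensitive colonies, and type them for all four states, confirming that the plasmid is gone and the colours stay fixed.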